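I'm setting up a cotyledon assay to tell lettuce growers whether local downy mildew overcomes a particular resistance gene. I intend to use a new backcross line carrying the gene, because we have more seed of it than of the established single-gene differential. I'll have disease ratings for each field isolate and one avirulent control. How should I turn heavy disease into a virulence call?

Hold those calls as undetermined. In canola blackleg tests, some host backgrounds weaken a resistance gene enough that avirulent isolates look virulent. The effect differs among isolates, so one passing control cannot exclude it. Lettuce may or may not behave likewise, so check your line with several known avirulent isolates and a virulent one.

Retest high scorers side by side on your line, a differential known to respond strongly with that gene, and its susceptible parent. Call virulence only when both that differential and the parent are fully diseased.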